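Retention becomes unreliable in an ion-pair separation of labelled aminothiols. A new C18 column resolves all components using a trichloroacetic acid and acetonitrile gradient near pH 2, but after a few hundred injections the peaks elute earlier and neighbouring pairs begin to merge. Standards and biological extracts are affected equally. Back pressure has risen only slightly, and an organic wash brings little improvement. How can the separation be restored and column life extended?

The likeliest cause is acid hydrolysis stripping the bonded phase, which is irreversible. Replace the column with a sterically protected C18 designed for low pH, such as Zorbax StableBond, and expect to adjust the gradient slightly.

To confirm, run a standard after each of these steps:

1. Make fresh eluent, check its pH, and equilibrate for at least 30 column volumes. Recovery implicates the eluent or incomplete ion-pair equilibration, so allow at least ten volumes between gradients.
2. Replace any guard cartridge. Improvement indicates fouling, although the small pressure rise and failed wash make this less likely.
3. Fit a new column using the same eluent. Restored retention confirms that the old one is spent. If peaks remain early, check pump proportioning and oven temperature.

To extend column life, work at about 25 °C and try pH 2.4 to 2.5 if the critical pairs stay resolved. Above all, avoid leaving the column in acid. Program a shutdown with 20 column volumes of 10% acetonitrile, followed by 70% for storage.

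Lowering the starting acetonitrile by one or two percentage points may rescue an urgent batch, provided QCs pass. Retire the column when resolution of the closest pair falls below 1.5.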